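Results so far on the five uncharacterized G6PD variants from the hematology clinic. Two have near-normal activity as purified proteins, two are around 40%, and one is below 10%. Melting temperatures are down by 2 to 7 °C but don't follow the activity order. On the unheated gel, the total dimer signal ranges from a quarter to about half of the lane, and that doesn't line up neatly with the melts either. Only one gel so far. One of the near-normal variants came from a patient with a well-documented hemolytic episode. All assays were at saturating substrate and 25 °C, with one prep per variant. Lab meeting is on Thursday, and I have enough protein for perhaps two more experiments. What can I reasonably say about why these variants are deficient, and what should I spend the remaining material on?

You can say that three variants have reduced activity in a first prep, and all five appear less thermally stable. Instability is therefore a plausible contributor, but you haven't established a mechanism. The variant below 10% is the most convincing defect, while the 40% values could partly reflect prep quality, and a 2 °C shift needs replication. I'd show the gel as preliminary, especially if it contained SDS, where it measures only dimer that survives the detergent.

On such gels, more dimer can be worse. Wild type tends to run mostly as monomer, while severe variants with impaired structural NADP+ binding can persist as a slower, defective dimer. Requantify your image with each dimer band as a separate fraction of the lane, and see whether the variant below 10% has more top band than wild type. This pattern may not hold in every lab, so confirm it later with repeat gels and size exclusion for lost tetramer. Milder variants usually look normal.

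The mismatched rankings aren't worrying, because catalysis, folding stability and assembly are different properties. Nor is the hemolysis case a contradiction. Red cells can't replace their enzyme, so a variant can look normal when fresh yet be depleted in older cells. Saturating substrate also hides Km defects.

I'd spend the protein on these, in order:

1. Measure activity loss at 37 °C. Incubate the variants and wild type at the same concentration, with low and high NADP+ (say 1 and 100 µM), and assay at 0, 1, 4 and 24 hours with equal final NADP+. Faster decay supports instability, and a greater need for NADP+ would suggest involvement of the structural cofactor site. If nothing decays, move the remainder to 45 °C.
2. Measure kinetics for both substrates at 37 °C. Try roughly 10 to 1,000 µM G6P and 1 to 100 µM NADP+, holding the other saturating. Reading NADPH fluorescence helps at the low end. A raised Km would expose a defect that your current assay misses.

Both use little protein, but if time is short, prioritize the first, especially for the two near-normal variants. Confirm any differences with independent preps later.

Before Thursday, map the substitutions onto the structure and ask the clinic for red cell activities and sampling dates, since reticulocytosis or transfusion can mask deficiency. If the hemolysis variant behaves normally in both experiments and the patient's baseline activity is normal, another cause of that episode deserves consideration.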